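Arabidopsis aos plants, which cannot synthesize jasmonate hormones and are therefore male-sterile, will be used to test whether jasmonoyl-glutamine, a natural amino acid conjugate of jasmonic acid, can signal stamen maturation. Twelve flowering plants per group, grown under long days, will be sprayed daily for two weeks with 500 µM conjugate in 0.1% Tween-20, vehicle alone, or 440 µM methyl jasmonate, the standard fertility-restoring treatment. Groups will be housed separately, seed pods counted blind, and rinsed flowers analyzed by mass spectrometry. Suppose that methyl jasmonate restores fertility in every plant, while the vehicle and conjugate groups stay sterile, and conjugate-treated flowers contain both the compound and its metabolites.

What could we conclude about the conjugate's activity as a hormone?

Rescue of every plant by methyl jasmonate shows that the mutants can respond and that the spray schedule covers the sensitive stage of flower development. Chance is also a poor explanation for the conjugate's failure. If it restored fertility in even a quarter of plants, the probability of twelve failures would be 0.75 to the twelfth power, or about 3%.

Hydrolysis could complicate the reading, because aos plants retain the enzymes that turn free jasmonic acid into the active hormone jasmonoyl-isoleucine. Cleavage of the glutamine conjugate could therefore restore fertility without the conjugate itself signaling. That would undermine a positive result, however, and these plants stayed sterile. Evidently, too little active hormone reached the responding cells by any route.

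Delivery is harder to dismiss. Methyl jasmonate is uncharged and volatile, so it crosses membranes and can enter closed buds, where stamens need the signal shortly before opening. The conjugate is nonvolatile, has a polar side chain and is mostly ionized at cell wall pH. Similar spray concentrations could thus give very different doses inside stamens. Finding metabolites in rinsed flowers argues for uptake into living tissue, but the extract pools sepals, petals, pistils and stamens. Exposed sepals alone could supply the whole signal, and the metabolites could reflect inactivation before the compound travels further. The positive control therefore does not show that even an active conjugate would work by this route.

The supported conclusion is that sprayed jasmonoyl-glutamine does not restore fertility at this dose, despite entering flowers. That is secure, but it is only modest evidence against an intrinsic ability to signal in stamens, and it leaves other jasmonate responses untested. The risk of a false negative from poor delivery is real, although its size is uncertain. Before the compound is called inactive in stamen maturation, jasmonoyl-isoleucine should be shown to rescue under identical spraying, and intact glutamine conjugate should be measured in stamens dissected from unopened buds.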